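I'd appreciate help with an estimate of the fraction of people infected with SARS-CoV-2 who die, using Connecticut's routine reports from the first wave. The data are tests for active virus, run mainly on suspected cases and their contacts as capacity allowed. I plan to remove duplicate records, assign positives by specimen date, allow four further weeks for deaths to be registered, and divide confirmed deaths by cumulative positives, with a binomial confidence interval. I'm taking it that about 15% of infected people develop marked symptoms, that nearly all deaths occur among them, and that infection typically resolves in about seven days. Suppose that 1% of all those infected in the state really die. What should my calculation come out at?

Your calculation would return 1% only if the positives included nearly everyone infected, or were representative of them. Testing suspected cases under limited capacity selects for marked symptoms, and those are the people among whom nearly all the deaths occur. With infection resolving in about a week, most mild cases will pass untested and cannot be recovered later by a test for active virus.

Take 100,000 infections. On your assumptions, 15,000 people develop marked symptoms and about 1,000 die. If testing finds just those 15,000, you get 1,000/15,000, or 6.7%. Finding only a random half of them gives the same ratio, because confirmed deaths and positives fall together.

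Contact testing pulls the figure down somewhat. Finding all the marked cases plus a tenth of the other 85,000 would give 1,000/23,500, or about 4.3%. Conversely, reserving scarce tests for the sickest patients could push it above 6.7%.

Removing duplicates and waiting four weeks for deaths are sensible, but neither restores the missing infections. The binomial interval covers only sampling error, so it will be narrow and centred on the wrong quantity. To estimate deaths per infection, you need a denominator from something like a representative antibody survey.

Expect several percent, roughly 7% if positives are mostly people with marked symptoms. That is the fatality ratio among confirmed cases, and it overstates the true 1% severalfold.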